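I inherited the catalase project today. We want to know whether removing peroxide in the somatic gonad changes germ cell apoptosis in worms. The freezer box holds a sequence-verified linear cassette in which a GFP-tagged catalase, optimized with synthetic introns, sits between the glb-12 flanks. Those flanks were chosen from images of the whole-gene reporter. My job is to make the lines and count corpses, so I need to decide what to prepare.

The reporter in those images carried the native introns, and my cassette has lost them. The glb-12 flanks require them for somatic gonad expression, whatever synthetic introns are present. Unchanged corpse counts could therefore just mean that the tissue never made my enzyme.

I can fix this in the needle. I will amplify intron 1, introns 2 plus 3, and intron 4 from genomic DNA, purify the three products, and add each at 2–6 ng/µL to the cassette at 25 ng/µL and a marker. I will confirm somatic gonad GFP before counting anything.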